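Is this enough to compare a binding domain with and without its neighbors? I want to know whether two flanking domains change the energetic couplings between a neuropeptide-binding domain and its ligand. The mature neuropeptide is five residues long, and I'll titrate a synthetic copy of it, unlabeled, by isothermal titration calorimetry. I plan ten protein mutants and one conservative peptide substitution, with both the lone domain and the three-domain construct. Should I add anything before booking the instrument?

Your design is enough.

The addition worth considering in this sort of comparison is a second peptide length. It matters when a minimal labeled fragment stands in for a larger partner. PSD-95 PDZ3 is the known example: its isolated and multidomain forms have largely opposite couplings with a short dansylated CRIPT fragment, and weaker, more similar ones with a natively extended fragment.

Your five residues are the entire mature ligand, though, and you're using no label. Nothing has been trimmed away and there is no dye to move. Lengthening the peptide would only take you away from the molecule you care about.

So follow the ordinary procedure:

1. Check that the substituted peptide binds well enough to give a reliable Kd, especially with your weakest mutant. Keep buffer and temperature the same throughout, and correct for heats of dilution.
2. For each position in each construct, measure four Kd values: wild type with natural peptide (A), mutant with natural peptide (B), wild type with substituted peptide (C), and mutant with substituted peptide (D).
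3. Calculate the coupling as RT ln[(A × D)/(B × C)], keeping one sign convention.
4. Repeat several complete cycles independently to estimate the error. Take particular care over A and C, since they enter every coupling for that construct.
5. Subtract the lone domain's coupling from the three-domain value. For independent measurements, the error of that difference is the square root of the sum of the two squared errors.
6. Judge each difference against its error. If your couplings are good to around 0.1 kcal/mol, don't make much of anything below about 0.3 kcal/mol.

Differences that clear that bar can be reported as effects of the flanking domains on coupling to this neuropeptide. Book the calorimeter and run it as planned.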